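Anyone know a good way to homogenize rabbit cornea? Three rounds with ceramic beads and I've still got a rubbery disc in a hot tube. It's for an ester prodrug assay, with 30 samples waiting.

Freeze it in liquid nitrogen and pulverize it. Corneal stroma is too tough for ceramic beads when intact, but shatters when deeply frozen. Heat and corneal esterases both hydrolyze ester prodrugs, so treat the sample that got hot as compromised.

- Weigh each cornea quickly and snap-freeze it, cutting it into a few pieces first if it's fresh. Keep the waiting samples on dry ice.
- Chill a steel tissue pulverizer in liquid nitrogen and give the tissue several hard blows, rechilling as needed. A chilled mortar works too, but loses more material. Clean between samples.
- Transfer the powder to a cold, tared tube and record the recovered weight. Before it thaws, add about 10 µL per mg of ice-cold 80% acetonitrile with 0.1% formic acid and internal standard. This suppresses esterases, and mild acid suits most esters. Avoid methanol, which can cause transesterification.
- Vortex, mix for 10 to 15 minutes in the cold, and spin at about 15,000 g for 10 minutes at 4 °C. Keep the extracts cold and run them promptly.

If you can't pulverize, mince to about 1 mm on a chilled plate and use 3 mm steel beads in reinforced tubes with the same solvent. Try three or four 20-second bursts, with a couple of minutes on ice between them. A cryogenic ball mill is the easiest option for 30 samples if you can borrow one. Skip collagenase or alkaline digestion, which would cost you the ester.

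Before committing the study samples, spike two or three blank corneas with prodrug alone before grinding, and measure both prodrug and parent. If more than a few percent converts, speed up the quench or test an esterase inhibitor such as PMSF. Also re-extract one dosed sample's pellet. If little more drug comes out, leftover collagen flecks don't matter; otherwise, pool two extractions for every sample.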